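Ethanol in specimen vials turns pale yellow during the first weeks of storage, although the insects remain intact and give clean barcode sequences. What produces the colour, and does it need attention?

The colour comes from pigments and lipids that ethanol draws out of the insects, including material from the eyes, fat body and gut. It is normal, and with intact specimens and clean barcodes, nothing is wrong.

The only thing to allow for is that insects also release water, which dilutes the ethanol. For long-term DNA storage:

- Replace it once after the first days or weeks with 95 to 100% undenatured ethanol, particularly for large specimens or crowded vials.
- Keep roughly five to ten volumes of ethanol per volume of insects.
- Store vials tightly capped in the dark, ideally in a spark-free freezer at -20 °C.

A tint that returns can be left alone. Cloudiness at room temperature with a rotten smell or softening tissue suggests the ethanol is too weak and needs changing promptly. If body colour matters for identification, photograph the specimens early, as it will fade.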